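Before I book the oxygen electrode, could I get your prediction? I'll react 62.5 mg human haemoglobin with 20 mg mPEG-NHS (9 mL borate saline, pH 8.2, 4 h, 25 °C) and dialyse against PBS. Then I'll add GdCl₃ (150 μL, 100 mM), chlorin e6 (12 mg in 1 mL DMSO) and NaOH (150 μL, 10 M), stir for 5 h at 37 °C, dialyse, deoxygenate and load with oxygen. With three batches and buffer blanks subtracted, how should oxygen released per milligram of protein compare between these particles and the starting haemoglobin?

I recognise this recipe as the kind used to grow gadolinium oxide/hydroxide particles on albumin. There, strong alkali opens up the protein, which only has to bind metal and keep the particles dispersed. Haemoglobin has a harder job, because reversible oxygen binding needs an intact fold holding ferrous haem in a protected pocket. So I need to know how alkaline this mixture gets.

Your 150 μL of 10 M NaOH supplies 1.5 mmol in about 10.3 mL, or roughly 0.15 M. Ordinary PBS can absorb about 0.1 mmol, the 15 μmol of gadolinium at most 0.045 mmol, the chlorin's carboxyl groups about 0.06 mmol, and the protein perhaps 0.1 mmol. That leaves over 0.1 M hydroxide, giving a pH of roughly 13. Adult haemoglobin denatures within minutes under those conditions, which is the basis of the alkali test for fetal haemoglobin. Yours would spend five hours there at 37 °C, with the haem oxidising to ferric alkaline haematin.

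Could PEG or dialysis rescue it? The PEGylation is mild, but adds only a few surface chains, which cannot exclude hydroxide. They may keep unfolded protein dispersed, so a clear suspension would not reassure me. Dialysis restores the pH but is unlikely to restore much native protein, and neither deoxygenation nor oxygen loading reduces ferric iron.

I predict little or no oxygen release above the buffer blank from the particles, against a ceiling of about 62 nmol O₂ per milligram for fully functional starting haemoglobin. Before booking, I would make one batch, measure its pH after adding NaOH, and check after dialysis for the oxyhaemoglobin bands near 541 and 577 nm and their reversible change on deoxygenation, allowing for chlorin absorbance. To retain oxygen binding, I would titrate with dilute base to no more than about pH 9, or make the particles separately and attach haemoglobin after neutralising.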